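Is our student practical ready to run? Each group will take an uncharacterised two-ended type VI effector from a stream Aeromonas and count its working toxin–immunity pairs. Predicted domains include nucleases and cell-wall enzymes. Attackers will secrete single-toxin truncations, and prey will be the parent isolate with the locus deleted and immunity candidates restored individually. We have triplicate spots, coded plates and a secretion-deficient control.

Best answer: You are taking a census with a detector that hasn't been shown to register everything being counted. Anything it can't respond to is scored as absent, and replication just repeats the omission.

Your detector is the parent isolate. If it shrugs off one domain, the corresponding immunity gene will also appear to do nothing. Students would report one pair where there are two, with tight triplicates and perfect controls.

This can happen in Aeromonas: a delivered, active cell-wall-targeting domain can leave kin alive even with their immunity deleted. Neither the reason nor the frequency is known, so add a second prey species before term starts.

Check that laboratory E. coli is harmed by expressing each domain, using a periplasmic signal for wall enzymes. Prepare attackers with all their antibacterial effectors deleted, since E. coli would otherwise die regardless of the construct. They should secrete Hcp but kill no more than your negative control until an effector is restored. Then give each group both prey species, carrying vector, either candidate or both, and have them count a pair when it resolves in either.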